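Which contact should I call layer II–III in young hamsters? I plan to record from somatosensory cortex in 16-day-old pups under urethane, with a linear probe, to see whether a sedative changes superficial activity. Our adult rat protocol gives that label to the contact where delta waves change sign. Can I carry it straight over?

A delta profile is the summed voltage from synaptic currents at different depths, so its sign changes wherever those contributions balance. In adult rat hindlimb cortex under urethane, upper- and middle-layer excitation holds that point near 400 µm, in layers II–III. At days 14–16 those currents contribute little, probably because middle-layer pathways are immature, and the reversal lies at about 750–900 µm, in layers IV–V. Your rule would call middle layers superficial in a rat pup. Hamsters could follow either pattern, or another, so measure theirs.

Take two or three 16-day-old pups at your intended urethane dose. Span the cortex with a dye-coated probe and reference it to a neck wire. Measure from the pia to where the dominant delta waves change sign, allowing for a gradual transition. Then section the track, correct for shrinkage, and identify the layer at that depth and the boundaries of II–III.

For your sedative experiment, label as II–III the contacts inside those boundaries, wherever the reversal turns out to lie.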